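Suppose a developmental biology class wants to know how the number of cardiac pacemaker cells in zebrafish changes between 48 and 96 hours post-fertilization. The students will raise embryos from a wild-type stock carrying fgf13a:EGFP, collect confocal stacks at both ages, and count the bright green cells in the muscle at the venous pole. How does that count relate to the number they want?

Begin with the sources of fluorescence. A cell enters the count if it lies in the chosen region and is brighter than the threshold. Once the atrioventricular node and sinus venosus are excluded, because they also express EGFP, the count is

N = P + E + M,

where P is pacemaker cells, E is epicardial cells bright enough to be counted, and M is other labelled muscle cells. Thus N estimates P whenever E and M are small.

That condition fails in nr2f1a;isl1 double mutants at 96 hours. Labelled epicardial cells build up on the venous atrium and within gaps in its wall, and scattered muscle cells are labelled too. N can then be large although the pacemaker domain has not expanded.

The class is using wild types. Their epicardial labelling is faint and sparse, so it contributes little to a count of bright cells, and bright venous muscle is pacemaker tissue. The expression reduces to N ≈ P.

The students should therefore hold their imaging settings constant, count each bright cell once through the stack, and compare the two ages directly.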